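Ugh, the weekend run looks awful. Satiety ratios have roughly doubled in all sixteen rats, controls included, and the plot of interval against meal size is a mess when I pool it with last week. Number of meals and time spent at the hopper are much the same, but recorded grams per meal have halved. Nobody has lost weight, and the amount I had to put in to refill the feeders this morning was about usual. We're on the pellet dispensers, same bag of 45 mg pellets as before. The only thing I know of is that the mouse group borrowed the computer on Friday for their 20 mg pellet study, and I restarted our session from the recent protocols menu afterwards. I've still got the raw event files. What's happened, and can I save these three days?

Almost certainly the session ran with the mouse group's 20 mg pellet setting, and yes, you should be able to save all three days. Each 45 mg pellet would have been logged as 20 mg, making meals 44% of their true size and satiety ratios 2.25 times too high. That fits the normal refill, steady weights and shift in controls.

1. Copy the raw files, then check the protocol name and pellet mass in the weekend's header or session log. Failing that, divide a meal's recorded grams by its pellet count. Getting 0.020 confirms it.
2. Compare the other settings with last week's, particularly minimum meal size, the gap that ends a meal, dispensing delay, channel assignments and any feeding schedule. You may have loaded their whole protocol.
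3. Recalculate from the raw events at 0.045 g per pellet, using your usual meal criteria. This is safer than multiplying the summaries by 2.25, because a minimum meal size in grams may have dropped small meals and merged the intervals around them. If the software won't reprocess the files, export the timestamps and rebuild the meals in R or a spreadsheet.
4. Check that total pellets times 0.045 g roughly matches your refill, then replot interval against meal size. The weekend should now overlie last week, allowing for any treatment effect.

If the mass turns out to have been set correctly, dispense 20 pellets from a few feeders and compare the number delivered with the number logged, as they may be delivering two per recorded event.

The main limit on the rescue is any setting that changed what the rats experienced, such as a longer delay between pellets. Your unchanged meal counts and hopper times make that unlikely, but if you find one, keep the daily totals and analyse those meal patterns separately.

Record the correction in your notebook, and reload your own protocol now if that session is still running. A clearly named, read-only copy with its own desktop shortcut will keep you out of the recent protocols menu.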